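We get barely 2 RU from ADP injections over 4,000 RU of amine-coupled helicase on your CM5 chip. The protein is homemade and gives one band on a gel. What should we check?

The likeliest cause is that amine coupling has inactivated most of the helicase, through the acidic coupling buffer or reaction at the nucleotide site's lysine. First calculate the maximum response, which is 4,000 × 427 divided by the protein's mass in daltons. That is 34 RU for 50 kDa and only 11 RU for 150 kDa.

Check these in order, since the quickest come first:

1. Make sure binding can saturate. Include 2 to 5 mM magnesium chloride in both samples and running buffer, and titrate pH-adjusted ADP from 1 µM to 1 mM, subtracting the reference cell and buffer blanks. A plateau near 2 RU indicates a mostly inactive surface, while a larger one means your original conditions were limiting.

2. Test the stock, because one band doesn't establish activity. Measure ATPase activity with and without the appropriate nucleic acid. If it is inactive, check for aggregation by gel filtration before making more. An A260/A280 well above 0.6 suggests bound nucleotide or nucleic acid, which a heparin step may remove.

3. If the stock is active, make a fresh surface. Couple at the highest pH that still preconcentrates, with 1 mM ADP and magnesium to protect the site.

If that fails, capture biotinylated AviTag protein on streptavidin at neutral pH, or use ITC if you only need the Kd.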